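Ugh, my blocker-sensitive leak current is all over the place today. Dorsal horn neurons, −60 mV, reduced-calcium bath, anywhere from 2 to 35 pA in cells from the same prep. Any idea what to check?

My first bet is real variation, since dorsal horn neurons are a very mixed population. Divide by capacitance and group by lamina or cell type to see whether the spread tightens.

Next, check for seal drift, which low calcium encourages. Distrust cells whose baseline wandered or didn't recover with a reversible blocker. Seal in normal calcium, then switch and wait for two flat minutes before adding drug.

Uneven solution exchange is the other candidate, especially if small responses are also slow or come from deep cells. Check the flow and measure only at plateau.

On the next cell, run a sham switch, then apply the blocker twice if it washes out. A flat sham and matching responses point to biology, so keep the small responders and collect more cells.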